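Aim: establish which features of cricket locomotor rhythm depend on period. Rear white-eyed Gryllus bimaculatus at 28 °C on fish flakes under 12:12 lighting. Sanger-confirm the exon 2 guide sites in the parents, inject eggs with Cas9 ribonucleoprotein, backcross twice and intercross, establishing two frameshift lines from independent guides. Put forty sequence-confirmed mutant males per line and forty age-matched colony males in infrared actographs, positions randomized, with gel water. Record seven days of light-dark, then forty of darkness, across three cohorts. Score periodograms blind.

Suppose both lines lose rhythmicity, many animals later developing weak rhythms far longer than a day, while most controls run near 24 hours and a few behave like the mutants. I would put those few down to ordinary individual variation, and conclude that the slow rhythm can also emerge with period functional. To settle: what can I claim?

Your two conclusions rest on different animals, so they need weighing separately. The loss of normal rhythmicity rests on sequence-confirmed mutants. An off-target edit is an unlikely explanation, given two independent guides and backcrossing. White eyes could affect light input, but both groups share them, and most controls run normally. Randomized positions and three cohorts also make a local actograph fault unconvincing. An exon 2 frameshift might leave some protein through downstream initiation, which limits the word "null" but does not undermine the phenotype.

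The claim that slow rhythms emerge with functional period rests entirely on a few colony males whose genotype nobody has established. Sequencing the parents' guide sites shows only that those short stretches were suitable for editing. It says nothing about the rest of the gene, or about the males you recorded. A white-eyed laboratory stock has probably passed through a bottleneck and could carry a recessive, defective period allele. As a rough illustration, an autosomal allele at a frequency of one in four would make about six percent of animals homozygous, or two or three of your forty. A stray edited animal breeding in the colony could have a similar effect.

Ordinary variation remains possible, since aging crickets can become irregular over forty days of darkness. However, controls that reproduce the distinctive mutant pattern are just what a hidden allele would produce, and the normal majority cannot exclude it.

You can claim, with good confidence, that disrupting period compromises the normal circadian rhythm and that weak, slow rhythms persist in these mutants. The further claim risks being wrong, so hold it pending one addition: keep tissue from the recorded controls and sequence the whole period coding transcript in the unusual males and several normal ones, checking splicing and abundance as you do. A damaging variant that tracks the behavior would remove your evidence for that claim, while intact, normally expressed transcripts would support it. I cannot confidently predict which you will find.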